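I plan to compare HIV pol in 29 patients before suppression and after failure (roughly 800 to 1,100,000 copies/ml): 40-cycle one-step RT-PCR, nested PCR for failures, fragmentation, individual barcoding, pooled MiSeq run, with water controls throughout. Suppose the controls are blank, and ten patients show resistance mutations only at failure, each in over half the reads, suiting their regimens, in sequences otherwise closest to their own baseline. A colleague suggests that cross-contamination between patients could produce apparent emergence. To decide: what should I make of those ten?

Let's draw what contamination would have to do. We have samples spanning more than a thousandfold in viral load, and we are using nested PCR, so a little material from a strong sample could overwhelm a weak one. Blank waters make widespread carryover unlikely, but they cannot exclude a splash into a single tube. Our colleague's suggestion is reasonable that far.

Now we put a number on it. Each mutation is in over half the reads, so the contaminant would have to supply most of the sequence at that position. It would bring along its donor's other polymorphisms, and unrelated patients typically differ at several percent of pol sites. The failure sequence would then move towards the donor or look heavily mixed. Instead, each sits closest to its own baseline. To rescue contamination, we would need recombination to insert just the resistance region, that product to become dominant, and the mutations to suit the recipient's drugs, in ten patients. That is very unlikely. Barcode misassignment, typically well under one percent, is far too small.

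We should also ask about sampling near 800 copies/ml, where few templates may enter the reaction and thousands of reads can descend from a handful of genomes. That makes the exact percentages soft in the weakest samples. However, a rare variant or polymerase error would seldom take over, and would not repeatedly land on the codons that each regimen selects.

So we should read these ten as real emergence of resistance within each patient's own virus, consistent with selection by treatment. We can report the mutations as undetected at baseline and predominant in the failure sequences, treating the frequencies as approximate at low loads. Whether they arose afresh or expanded from a minority below our baseline detection limit remains open, but either way cross-contamination is not a credible explanation.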